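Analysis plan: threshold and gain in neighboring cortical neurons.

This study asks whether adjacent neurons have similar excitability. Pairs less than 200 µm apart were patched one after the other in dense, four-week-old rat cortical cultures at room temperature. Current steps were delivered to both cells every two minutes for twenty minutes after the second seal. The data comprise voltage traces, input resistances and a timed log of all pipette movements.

Both cells' estimates will use only sweeps beginning at least ten minutes after the most recent seal or failed approach. Placing a pipette mechanically evokes a spreading calcium rise, and neurons it recruits temporarily have lower thresholds and fire roughly a quarter more. Early sweeps could therefore mistake a shared disturbance for intrinsic similarity. Stable input resistance will not qualify a sweep for inclusion, because resistance stays constant throughout this effect. The same cutoff will govern spontaneous spike counts. Recovery takes up to five to ten minutes but is only loosely established, so we will plot both measures against elapsed time.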